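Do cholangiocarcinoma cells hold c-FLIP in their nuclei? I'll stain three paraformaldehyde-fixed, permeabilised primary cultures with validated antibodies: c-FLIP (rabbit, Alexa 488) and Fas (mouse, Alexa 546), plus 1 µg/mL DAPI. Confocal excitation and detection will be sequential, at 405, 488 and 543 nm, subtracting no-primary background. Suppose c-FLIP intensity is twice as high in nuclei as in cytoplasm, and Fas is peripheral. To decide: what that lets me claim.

The main alternative to consider is DAPI appearing in your green channel, since its emission tail extends there and would look convincingly nuclear. To create your result, it would have to supply about half the nuclear signal. With sequential acquisition, however, green is collected under 488 nm light, which barely excites DAPI. Your no-primary samples also contain DAPI, so residual leakage is subtracted. Photoconverted DAPI can fluoresce green, but enough to explain a twofold difference is unlikely during ordinary imaging and should show in those controls too.

Alexa 546 leakage is even less plausible, because Fas is peripheral and could not produce a nuclear pattern. Cytoplasm above or below the nucleus could contribute a little light, but it would not make the nucleus twice as bright as the cytoplasm itself.

With validated antibodies, you can claim that c-FLIP is present and enriched in the nuclei of these three primary cholangiocarcinoma cultures, at about twice the cytoplasmic staining intensity, while Fas is peripheral. That describes local concentration, so it does not mean that two-thirds of the cell's c-FLIP is nuclear. It also leaves open what the nuclear pool does and whether it is specific to tumour cells.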